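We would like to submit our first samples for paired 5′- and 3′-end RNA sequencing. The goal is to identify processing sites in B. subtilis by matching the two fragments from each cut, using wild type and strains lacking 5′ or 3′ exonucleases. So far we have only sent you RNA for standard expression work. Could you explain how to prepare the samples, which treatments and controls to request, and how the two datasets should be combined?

Please send total RNA with its native ends intact, and request adapter ligation before any fragmentation.

1. Grow three replicates each of wild type, an rnjA mutant and a 3′ exonuclease mutant (pnpA at minimum). Harvest at an OD600 near 0.3 into an equal volume of cold methanol.
2. Extract with phenol, retain small RNAs, and treat with DNase without heat inactivation. Aim for 5 to 10 µg per sample, shipped on dry ice with an electropherogram, and confirm the amount when booking.
3. Request three 5′ libraries: untreated for monophosphates, T4 polynucleotide kinase plus ATP to include hydroxyl ends, and RppH to identify transcription starts.
4. Request 3′ libraries with and without kinase treatment lacking ATP, which removes terminal and cyclic phosphates.
5. Include unique molecular identifiers, spike-ins with defined ends, rRNA depletion and standard RNA-seq from the same RNA.

For analysis, count ends by strand and normalize to local expression. Pair 3′ peaks from the 3′ exonuclease mutant with 5′ peaks one nucleotide downstream in the rnjA mutant. Pairing is by position, since the fragments are sequenced separately. Use the kinase-treated libraries for cuts that leave a 5′ hydroxyl, such as those by EndoA and the glmS ribozyme. In the rnjA mutant, these ends can be trimmed to monophosphates, so the untreated library shows peaks two or sometimes more nucleotides too far downstream, which shouldn't be counted as separate cuts. Keep other pairs with small gaps as a second tier, because residual trimming is common, and flag terminators and untemplated tails.

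Start with one replicate as a pilot, using the RNase Y site in cggR-gapA as a positive control.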